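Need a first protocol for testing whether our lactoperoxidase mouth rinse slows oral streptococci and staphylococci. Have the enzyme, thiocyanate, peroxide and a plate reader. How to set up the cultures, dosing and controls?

I'd start with a short exposure in buffer followed by regrowth in broth, since growth media can change the effect of the active product, hypothiocyanite.

Grow three independent overnights each of, say, S. mutans and S. aureus in BHI at 37 °C, with 5% CO2 for streptococci and your usual BSL-2 precautions. Subculture to mid-log, wash, and resuspend in pH 6.5 phosphate buffer for a final OD600 of 0.1.

Use final concentrations of 10 µg/mL lactoperoxidase and 1 mM thiocyanate, adding fresh peroxide last at 0, 50, 100, 200 and 400 µM. Include buffer alone, peroxide alone, each component omitted, sterile blanks and 0.12% chlorhexidine as a positive control.

Sample at 1 minute to mimic rinsing and at 30 minutes to catch slower effects. Transfer 20 µL into 180 µL BHI containing 100 U/mL catalase, in triplicate, and read OD600 every 10 minutes for 18 hours at 37 °C. Fill the outer wells with water to limit evaporation.

Compare time to OD 0.2, since inhibition often appears as a longer lag, and plate dilutions after exposure to distinguish delay from killing. If nothing happens, check oxidant production by TNB bleaching at 412 nm in a catalase-treated sample, then try continuous exposure in more than one medium. Include LB for S. aureus, which can be less sensitive in RPMI despite that medium's low thiol content.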